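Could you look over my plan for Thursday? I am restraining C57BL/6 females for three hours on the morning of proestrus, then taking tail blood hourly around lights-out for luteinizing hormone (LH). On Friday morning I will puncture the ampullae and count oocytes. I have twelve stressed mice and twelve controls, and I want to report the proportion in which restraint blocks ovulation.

Add one step on Friday: whenever an ampulla is unswollen or empty, tease open that entire oviduct with fine needles. Oocytes stay in the ampulla only temporarily, so a mouse that ovulated early can have flat evening LH and nothing to release when you puncture. Your plan would call her blocked.

Collect both oviducts intact, with the ovary and a little uterus, 16 to 17 hours after the expected LH peak. Dissect in buffered saline under a microscope, first confirming that controls have swollen ampullae containing cumulus-enclosed oocytes. Record oocyte number and position, and flag damaged tissue.

Score ampullary oocytes as roughly normal timing and those further down as suggesting early ovulation. Reserve "no ovulation detected by collection" for mice with two fully searched, empty oviducts, remembering that they might have ovulated later.

Score surges separately, using your proestrous morning LH mean plus three standard deviations, and tabulate them against these classes. Evidence on how often stress advances ovulation is thin, so report the frequency you find.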